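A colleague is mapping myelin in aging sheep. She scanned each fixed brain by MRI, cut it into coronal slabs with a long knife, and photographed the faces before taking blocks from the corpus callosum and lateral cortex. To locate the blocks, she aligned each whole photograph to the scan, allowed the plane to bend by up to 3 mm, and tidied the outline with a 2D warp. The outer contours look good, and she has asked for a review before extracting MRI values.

Check the internal anatomy before extracting anything. During cutting, the fissure between the hemispheres opens or closes, and the two sides probably slide front to back. One flat face can therefore lie at two MRI depths. A gently bent plane cannot follow that step, which falls right at the callosal blocks, and the 2D warp only reshapes anatomy from the wrong level.

Unless both sides and the midline already match, make a 3D MRI mask for each hemisphere and reduce the grayscale photograph to MRI resolution. Compute modality independent neighborhood descriptors (MIND), which describe each pixel's similarity to its eight neighbors. Minimize the summed Euclidean distance between the descriptors of the photograph and resampled MRI with a bounded, gradient-free optimizer, running this sequence once per mask:

1. Search rigid poses over about 20 mm of depth and 30° around each axis, refining the best from coarse to fine.
2. Fit a 3D affine transformation.
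3. Fit in-plane shifts at about 32 evenly spaced control points, interpolated with Gaussian radial basis functions.
4. Optimize in-plane and through-plane shifts together, so that depth changes can replace false sideways corrections. Loosen the 3 mm cap. Human slabs can need 6 to 7 mm, and for sheep you should check whether the fit presses against its bound.

Then blend the mappings as T(x) = w(x)T_left(x) + (1 − w(x))T_right(x). One reasonable but untested weight falls smoothly from one to zero across the midline, over a width that aligns the callosum without folding.

Overlay the photographed gray-white boundary after every step and after blending. A different gyral pattern suggests wrong depth, and the Jacobian should show local size changes of only around 10%. Refine later histology linearly against MRI within about 2 mm of depth.

The sliding is inferred and the support for blending is visual, so measure accuracy on independent landmarks.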